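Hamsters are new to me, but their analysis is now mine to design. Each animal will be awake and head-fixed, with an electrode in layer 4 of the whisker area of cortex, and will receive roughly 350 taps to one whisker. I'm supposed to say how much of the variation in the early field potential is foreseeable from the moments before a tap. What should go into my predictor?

I'd normally pair prestimulus voltage with 1–5 Hz power over 1–50 Hz power. In awake mouse barrel cortex, though, that understates predictability, and tuning the numerator raises held-out variance explained by about half. For hamsters the benefit is unsettled.

So I'll reserve 30% of trials and cross-validate upper limits from 5 to 40 Hz on the rest, per recording. Then I'll score 1–5 Hz, fixed 1–27 Hz and the tuned band on those reserved trials. My working expectation is that wider wins, and I'll keep the simplest option matching the best score.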